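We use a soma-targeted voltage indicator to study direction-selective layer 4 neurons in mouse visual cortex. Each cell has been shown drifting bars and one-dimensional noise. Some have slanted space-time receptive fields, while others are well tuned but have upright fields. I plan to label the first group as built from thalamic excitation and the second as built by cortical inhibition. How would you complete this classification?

Those labels could credit inhibition with tuning that excitation creates. Somatic voltage pools overlapping inputs, whether you read it with light or an electrode. Afferents with matching kinetics but different field sizes, orientations or surrounds can approach the selectivity of a timing gradient without a telltale slant.

Base the classification on the afferents themselves. Image glutamate at identified thalamic contacts on each neuron, keeping neighboring sites separate, and use motion to check whether they are already tuned. Present bar noise scaled to their fields at several orientations. Extract each site's central time course, half-maximum width, long axis and surround. Regress these against receptive field position along the preferred direction, accounting for neuron and mouse.

Next, add the fitted inputs together and predict reserved motion trials at several speeds. Remove the variation in one property at a time and note the tuning lost.

Only feedforward models underpin this expectation, so verify that your gradients repeat across halves of the data. Assigning a role to inhibition requires its own measurement in both groups.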